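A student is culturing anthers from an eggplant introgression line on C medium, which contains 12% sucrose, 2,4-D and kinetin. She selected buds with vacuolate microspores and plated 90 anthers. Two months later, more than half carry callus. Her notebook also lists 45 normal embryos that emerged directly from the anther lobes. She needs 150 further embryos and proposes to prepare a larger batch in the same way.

**1. When would repeating the same medium be a mistake?**

It would be unwise if correctly staged anthers gave only callus. She should then test half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside before scaling up.

**2. Does that apply here?**

No. Her 45 normal embryos show that C medium works well for this line, despite the accompanying callus. She should keep it.

**3. How many anthers should she plate?**

Her yield is 45/90, or 0.5 embryos per anther, so she needs about 150/0.5 = 300 anthers.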